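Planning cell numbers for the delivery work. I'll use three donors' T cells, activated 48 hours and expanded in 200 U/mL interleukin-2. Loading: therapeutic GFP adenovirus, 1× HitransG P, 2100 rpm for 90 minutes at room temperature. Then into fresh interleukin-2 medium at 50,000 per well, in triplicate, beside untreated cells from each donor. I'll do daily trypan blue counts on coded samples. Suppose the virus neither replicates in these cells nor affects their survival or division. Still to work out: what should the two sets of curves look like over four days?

With the virus assumed inert, the only remaining difference is that your loaded cells get the enhancer and the spin. Those could stress them, but 2100 rpm is roughly 800 to 1,000 g in a typical benchtop rotor, which is ordinary spinoculation for activated T cells. The enhancer is at its working concentration, and the cells then go into fresh medium. To end up twofold behind, they would have to lose a whole division, about a day or more of growth. A pause of a few hours is more plausible and would cost roughly 10%, within the scatter of trypan blue counts. Seeding 50,000 viable cells counted after loading also removes any handling loss.

Crowding matters more for your planning. In 200 µL wells, cultures approaching 400,000 cells may slow unless fed or split, although this would affect both arms alike.

You should see two rising, essentially overlapping curves for each donor, perhaps with a slow first day followed by near-exponential growth. Assuming a doubling time of roughly 24 to 40 hours, expect about 100,000 to 200,000 cells per well on day two and 250,000 to 800,000 on day four. Donors will probably differ more than loaded and untreated cells do. Plan on the same expansion for both arms, budget from the lower end, and feed or split them identically.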